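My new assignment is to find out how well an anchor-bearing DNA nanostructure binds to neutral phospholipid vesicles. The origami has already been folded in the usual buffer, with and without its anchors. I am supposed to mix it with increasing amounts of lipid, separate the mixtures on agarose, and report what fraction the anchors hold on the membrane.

What else could take origami out of the free band? The usual 10–15 mM magnesium could, by linking DNA to zwitterionic headgroups, and I would credit that to the anchors. Salting the incubation is tempting, but sodium spreads away after loading, and magnesium from the tank could bring the adsorption back. It therefore has to be absent from the origami, the vesicles, the agarose and the tank.

Concentrated sodium can hold the fold instead. I will wash the origami five times on a 100 kDa filter with 50 mM HEPES, 500 mM NaCl, pH 7.6, and hydrate the lipids in that solution too. After incubating with 0–500 µM lipid, I will run 1.5% agarose in plain 0.5× TAE, surrounded by ice water. The fraction bound is one minus the ratio of free-band intensity with lipid to that without.

This has not worked equally well for everyone, so I need my own checks. The structures must look intact by AFM, and the anchorless version must ignore 500 µM lipid while the anchored one shifts progressively.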